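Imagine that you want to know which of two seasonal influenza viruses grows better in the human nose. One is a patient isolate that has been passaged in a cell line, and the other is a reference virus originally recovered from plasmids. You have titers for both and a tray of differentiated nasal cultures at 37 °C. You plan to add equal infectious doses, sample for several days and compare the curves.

Now, which dose will you choose? Habit says 0.01 infectious units per cell. But in these cultures a passaged isolate can fall behind at 0.01 and at 0.1, and yet keep pace at 0.001. Its curves flatten as you add more, while the rescued virus climbs to about the same titer each time. One tenfold dilution separates two different conclusions.

That shortfall probably originates in the stock. The culprits are likely defective interfering particles, which go uncounted in an infectivity assay, compete with complete virus and can switch on interferon. A heavier inoculum may put them into more of the infected cells. Other material in the tube could also provoke an antiviral response, or a genetic difference could show itself only at high doses.

So here is what you do. First, count the cells on a spare insert. Second, multiply that count by 0.001, 0.01 and 0.1. With a million cells, you need 1,000, 10,000 and 100,000 TCID50. Third, infect three inserts with each virus at each dose, which makes eighteen. Fourth, compare the viruses at 0.001, and treat that as your principal result. Fifth, draw all three curves for one virus on the same axes, do the same for the other, and look for flattening.

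You now know whether the gap depends on dose. You do not yet know why, and that calls for a sixth step. Obtain a separately prepared stock with the same sequence as your isolate. Run the two together at 0.001 and at the troublesome dose, again in threes. If yours falls behind only at the higher dose, stay at 0.001 or replace it, and measure defective genomes before you blame them in print. If the two agree at both doses and neither flattens, your customary dose is fine.

A single-cycle experiment still requires a high dose, so there you compare the stocks directly at that dose. For the growth curves we began with, use all three doses and judge the strains at 0.001.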